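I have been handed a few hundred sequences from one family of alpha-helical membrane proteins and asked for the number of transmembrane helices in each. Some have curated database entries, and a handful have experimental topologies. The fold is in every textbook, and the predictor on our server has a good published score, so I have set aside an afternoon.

That score comes from a benchmark with redundancy removed. My sequences resemble one another, so one weakness could repeat throughout. A tool that is usually right four times in five can miscount half a family, even with profiles and a familiar fold.

I will score several predictors on well-characterized members of each large subfamily, using our own pipeline. Then I will report curated counts, or a consensus weighted by those scores and constrained by experimental topology. The evidence comes from GPCRs and labs disagree on rankings, so my own check must decide.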